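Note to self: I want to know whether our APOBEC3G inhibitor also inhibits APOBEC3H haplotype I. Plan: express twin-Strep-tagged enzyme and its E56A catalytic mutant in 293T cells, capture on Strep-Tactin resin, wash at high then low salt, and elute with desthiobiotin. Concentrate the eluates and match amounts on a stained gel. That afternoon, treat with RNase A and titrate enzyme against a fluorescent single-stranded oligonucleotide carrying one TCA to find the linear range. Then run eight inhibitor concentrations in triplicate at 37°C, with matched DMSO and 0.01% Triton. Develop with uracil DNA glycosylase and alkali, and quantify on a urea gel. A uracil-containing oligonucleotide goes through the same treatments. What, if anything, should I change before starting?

Haplotype I is poorly stable in cells, so my first question is whether I will recover enough. At roughly 25 kDa, one microgram is 40 pmol, which supplies forty 10 µL reactions at 100 nM. Eight concentrations in triplicate, plus the titration and controls, should therefore take a few micrograms. That seems attainable from several dishes, and the gel and titration will reveal a shortfall before I spend inhibitor.

Bound RNA suppresses APOBEC3H activity, while a short RNA duplex also holds its dimer together. RNase A should remove the exposed inhibitory RNA much faster than the protected duplex, so I expect the treatment to help. A contaminating deaminase or nuclease could mimic activity, but the high-salt wash should reduce both, and the matched E56A preparation would expose what remains.

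Carryover looks minor. Desthiobiotin passes through the concentrator membrane, so a few millimolar in the eluate becomes a few hundred micromolar after tenfold dilution, with no obvious reason to inhibit. Triton discourages compound aggregation, and DMSO is matched. Inhibition of the glycosylase could masquerade as a hit, but the uracil oligonucleotide sees the same treatments and would show it.

The enzyme might lose activity at 37°C. If its half-life were thirty minutes, an hour's incubation would give about half the ideal product, but that loss should apply similarly across the inhibitor series and largely cancel on normalising to DMSO. Using it the same afternoon also limits storage losses. Weak activity might force me up to 100 nM enzyme, which would distort a low-nanomolar potency but barely deplete a micromolar inhibitor. In either case I would still see whether inhibition occurs.

I will run the plan as written, with one small addition: APOBEC3G on its preferred substrate, with and without the same inhibitor stock, so that a flat APOBEC3H curve cannot be blamed on degraded compound. I am fairly confident the design will give an interpretable answer over the concentrations tested, with low protein yield the likeliest cause of delay.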